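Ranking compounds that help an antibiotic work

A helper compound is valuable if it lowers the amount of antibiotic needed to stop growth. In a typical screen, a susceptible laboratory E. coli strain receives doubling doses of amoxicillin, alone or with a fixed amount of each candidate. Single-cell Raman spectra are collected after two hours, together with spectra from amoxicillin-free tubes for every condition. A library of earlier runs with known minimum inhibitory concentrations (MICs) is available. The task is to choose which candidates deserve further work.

The ranking rests on ratios of MICs, so each MIC must be located properly. Close to that dose, some cells gain nucleic-acid signal and lose protein signal, some do the reverse, and others appear untouched. If 30% move each way by equal amounts, most have responded although the average has not moved. Averaging can thus overestimate either MIC and scramble the ranking. A linear classifier applied to single cells is a poor remedy, since one plane cannot cut both extremes away from the middle.

1. Background-correct and normalise all spectra over 650–1750 cm⁻¹.

2. Calculate dᵢ = xᵢ − mean(controls) for every cell, including the controls themselves. Match strain, day and helper compound, so that the helper's own signature is removed.

3. Examine histograms of the library's leading principal component scores. Look for spread in both directions involving nucleic-acid bands such as 783 and 1574 cm⁻¹ and protein bands at 1125 and 1443 cm⁻¹. Do not trim the extremes.

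4. Label untreated library cells "no effect" and those at inhibitory doses "effect", even if some look normal. Set lower doses aside for testing.

5. Fit a radial-kernel support vector machine to the complete difference spectra. Tune kernel width and cost within training folds, and validate on withheld days.

6. Classify each screened cell and tally each tube. Begin with eleven treated and eleven control cells, adding more if subsampling changes the verdict. The dose at which "effect" takes the majority estimates the MIC.

7. Rank candidates by R = MIC(alone) / MIC(with helper).

Allow about one doubling of uncertainty in each MIC, which makes a twofold ratio unconvincing. The procedure has a narrow evidence base, and a helper could change the response signature. Compare it with averaging on the same folds, and confirm promising candidates by broth dilution.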